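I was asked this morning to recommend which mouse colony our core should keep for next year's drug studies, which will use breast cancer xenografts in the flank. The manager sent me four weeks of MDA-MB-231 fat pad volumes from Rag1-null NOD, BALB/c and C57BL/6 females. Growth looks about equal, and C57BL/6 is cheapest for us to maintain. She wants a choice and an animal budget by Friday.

These volumes come from the fat pad, but the drug work will be in the flank. I can't carry equality across sites. C57BL/6 can keep pace in the fat pad and still grow small subcutaneous tumors, which would wreck my budget. Nor would flank data settle later mammary work, since a stromal gene's effect can show up only in the fat pad. The evidence is narrow, so I want our own numbers.

I'll request a pilot with all three strains, randomizing age-matched females to either site. Each gets 2.5 million cells from one preparation in 100 µL of phosphate-buffered saline, without Matrigel if possible. I'll track length × width²/2 for four weeks and compare near day 21. Then I'll fit log volume to strain, site, time and their interactions, with a random mouse effect, and test strain-by-site. Flank NOD versus C57BL/6 is my sensitivity check.

On Friday I'll name NOD provisionally and ask that no colony close yet. The flank ratios, confidence intervals and variance will determine the final choice and budget.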